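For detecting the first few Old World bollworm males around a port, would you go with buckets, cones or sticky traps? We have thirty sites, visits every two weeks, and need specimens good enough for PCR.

I'd use plastic bucket traps with a dichlorvos kill strip. They kill quickly, hold a large catch and keep moths dry enough for PCR over two weeks. Cones can catch more, but they are bulky, and moths left that long get battered, wet or eaten. Sticky traps fill with dust and other moths, and the glue makes dissection and extraction awkward.

I'd choose the green, yellow and white buckets over all-green ones, since males of the closely related H. zea seem to find brighter traps more easily at night. That may not hold for Old World bollworm, so check your survey protocol, and expect more bycatch, including bees.

Hang one bucket per site about 1.2 to 1.5 m high, with the entrance clear of vegetation, at least 20 m from other moth traps and away from bright lights. Favor host crops, community gardens and weedy ground near where produce and cut flowers are unloaded. Use a Helicoverpa armigera lure, changed every four weeks or at each visit in very hot weather, and replace the strips according to the label. Provide screened drain holes and a dry sponge or paper towel in the bottom, because damp is the main threat to the DNA.

At each visit, bag each trap's catch separately, dry it with silica gel and freeze it at minus 20 °C, or put it in 95% ethanol if the lab prefers. Clean your forceps with dilute bleach and rinse them between traps. Run the first collection through PCR straight away, and if moths are arriving moldy, shorten the interval or ask the lab about trapping into propylene glycol.

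If you're in the Americas, the lure will also catch plenty of H. zea, which you can't reliably distinguish by appearance. Arrange pooled testing of one leg per moth, using a real-time or droplet digital assay validated for your pool size. Keep the bodies so that any positive can be traced and confirmed by genitalia and sequencing, and send suspects promptly to your plant protection authority.

Metal cones are worth adding at the three to five riskiest sites if they can be secured and emptied at least weekly, and around any confirmed find.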